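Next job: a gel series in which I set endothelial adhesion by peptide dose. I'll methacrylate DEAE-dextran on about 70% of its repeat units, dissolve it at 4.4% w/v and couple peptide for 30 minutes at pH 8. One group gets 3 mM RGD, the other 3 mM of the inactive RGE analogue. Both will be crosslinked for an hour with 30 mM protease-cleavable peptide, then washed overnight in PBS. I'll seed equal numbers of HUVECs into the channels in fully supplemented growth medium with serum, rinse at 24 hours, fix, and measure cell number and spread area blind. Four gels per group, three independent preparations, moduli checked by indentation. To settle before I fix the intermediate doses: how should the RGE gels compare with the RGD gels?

If this series failed despite matched moduli and equal seeding, the likeliest cause would be a backbone that is adhesive by itself. DEAE-dextran carries amines that are positively charged in culture medium, and methacrylating its hydroxyls leaves them in place. At 4.4%, you would have roughly tens of millimolar amine against 3 mM peptide. That charge binds cell surfaces and adsorbs serum proteins, including vitronectin and fibronectin, which is why DEAE-dextran microcarriers support cell growth without added RGD. Washing cannot remove it, and indentation cannot detect it.

The methacrylates could add some hydrophobic adsorption, but on a highly hydrated dextran network that should be minor, and would be unlikely to support much spreading alone.

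Expect substantial attachment and spreading on the RGE gels at 24 hours, possibly approaching that on RGD. RGD may add some spreading, but the high background will compress your dose response, and similar results would not mean that the peptide failed to couple. Switch to neutral methacrylated dextran before choosing intermediate doses. Confirm that RGE gels retain only a few rounded cells in serum, then vary RGD while keeping RGD plus RGE at 3 mM.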